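A thin fringe of fungus, spreading over unfed agar, makes pigment in response to a certain bacterium growing some distance away. Feed it into a thick mat and the colour barely shows, possibly because too many cells share the bacterial signal. More generally, a helpful addition can suppress a response by increasing demand on something limited.

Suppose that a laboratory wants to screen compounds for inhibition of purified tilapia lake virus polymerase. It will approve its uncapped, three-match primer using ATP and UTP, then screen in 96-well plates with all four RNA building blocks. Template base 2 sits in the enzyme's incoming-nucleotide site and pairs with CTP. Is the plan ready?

Between approval and screening, demand on a fixed resource grows, so an already marginal user may go short. The resource is now a site in the enzyme, and the newcomer is CTP. The primer reaches for a third template base that the protein hides, and CTP probably outcompetes it. Its weak product disappears, without detectable unprimed RNA appearing instead. Even untreated wells would look fully inhibited.

The fungus can be kept hungry, but this screen needs all four building blocks, so the primer must change. Let the template's position set the overlap, rather than the strength of pairing. Use two matches, ending opposite the base in the incoming-nucleotide site. Check that product survives adding CTP, and approve the primer only in the complete screening mix.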